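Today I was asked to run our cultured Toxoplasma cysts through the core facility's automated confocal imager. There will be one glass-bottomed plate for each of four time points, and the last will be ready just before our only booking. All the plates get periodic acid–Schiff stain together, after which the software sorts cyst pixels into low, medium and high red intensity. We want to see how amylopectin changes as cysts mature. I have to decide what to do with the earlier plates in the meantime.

Most people would flood the wells with methanol and park the plates at −20 °C, reasoning that alcohol keeps glycogen from washing out. But cyst amylopectin is insoluble, like starch, and that treatment leaves it less fluorescent after staining. I would probably still see the direction of change, while the software quietly moved pixels into lower classes. An automated confocal cannot tell a dimmed cyst from a depleted one.

So each plate gets 4% paraformaldehyde in phosphate-buffered saline (PBS) for a timed 30 minutes. I will replace the fixative with PBS, seal the plate and leave it at 4 °C. The final plate gets the same fixation, and all four get identical imaging settings.

Could I fix in paraformaldehyde and then store in methanol? I won't risk it. The dimming has only been described qualitatively, and it is unclear whether fixation or storage causes it.

I also don't know how long plates last in PBS, and my youngest cysts will wait longest. I will split a pilot culture between brief and full-length storage to see whether waiting alone shifts the signal.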